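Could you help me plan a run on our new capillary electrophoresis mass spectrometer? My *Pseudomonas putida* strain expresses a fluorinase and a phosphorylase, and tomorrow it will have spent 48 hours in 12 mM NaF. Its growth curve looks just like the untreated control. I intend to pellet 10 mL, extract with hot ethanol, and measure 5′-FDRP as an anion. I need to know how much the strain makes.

After that long in fluoride, most of your 5′-FDRP will probably be in the liquid you would pour away. Charge prevents diffusion through intact membranes, but fluoride can damage them without changing growth. Export may also contribute, and the route remains unsettled.

Run the supernatant first, checking that your instrument can quantify submicromolar product in spent medium. Then run the wash and pellet extract. Multiply each concentration by its volume, divide by spike recovery, and add the amounts. Check membranes with propidium iodide against NaCl-matched and untreated cultures.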